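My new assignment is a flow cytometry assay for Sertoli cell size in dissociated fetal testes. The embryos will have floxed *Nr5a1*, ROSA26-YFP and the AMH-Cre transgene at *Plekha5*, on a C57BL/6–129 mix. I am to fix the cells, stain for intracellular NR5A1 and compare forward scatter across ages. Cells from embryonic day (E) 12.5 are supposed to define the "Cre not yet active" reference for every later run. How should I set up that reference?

I should check E12.5 Sertoli cells for YFP before accepting them as the reference. In tissue from this kind of cross, essentially all of them are labeled by that age, which is earlier than expected. They still contain NR5A1, which becomes undetectable at E13.5, so an NR5A1-positive gate could be full of cells in which Cre has acted. A cytometer won't change that.

Other labs' results are mixed, so our colony has to supply the answer. I'll immunostain sections from E12.5 and E14.5 embryos with Cre, reporter and wild-type *Nr5a1*, then compare the percentages of Sertoli cells labeled. Even a minority at E12.5 would rule out "not yet active."

For the protein, I'll co-stain NR5A1 and YFP at E12.5 and E13.5 in mutants and Cre-positive, wild-type controls. I must score Sertoli cells specifically, since Leydig and rete testis cells keep NR5A1 and will be in my suspensions too.

My template will carry separate fields for reporter and protein, and E12.5 goes in as "Cre active" unless the sections prove it negative.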